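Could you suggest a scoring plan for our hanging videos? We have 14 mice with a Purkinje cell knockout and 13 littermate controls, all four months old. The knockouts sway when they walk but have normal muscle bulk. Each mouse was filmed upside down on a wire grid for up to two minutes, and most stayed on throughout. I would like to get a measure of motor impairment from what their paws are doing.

Count each time the hindpaws let go while the forepaws hold, and provisionally read higher counts as better function. Healthy mice can do this many times more often despite equal hang times, probably because they can spare the support. Calling it an error could make your controls look impaired.

Ataxic mice tend to stay attached and pause, so also count and time stops of about 1 s or longer, reading more as worse. Score blind. Evidence is limited, so check within each genotype that frequent releasers make fewer beam-walking missteps.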